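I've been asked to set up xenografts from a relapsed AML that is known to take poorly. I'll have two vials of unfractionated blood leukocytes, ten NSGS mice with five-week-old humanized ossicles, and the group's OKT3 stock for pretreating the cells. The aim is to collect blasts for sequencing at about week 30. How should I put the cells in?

My instinct is to place scarce cells exactly where I want them. But I'd also be placing everything else in the vial there, after a treatment that may kill nothing in the tube. If it just earmarks cells for removal by the mouse, its success depends on their being accessible. Blood is probably a better place for that than a pocket of marrow, though this hasn't been demonstrated.

For me, that means patient T cells could persist in an injected ossicle, with too little leukemia to crowd them out. Graft-versus-host disease might take the mice months early, leaving me with lymphocytes to sequence and no vials.

I'll go intravenously, then. OKT3 alone can fail with local injection of a sample like this, and the homing loss I feared is little reason to risk it: in practice, AML given by vein colonizes ossicles about as well, without irradiation. I'll incubate with 1 µg per million cells for 20 minutes, skip the wash, and give 0.8 million per mouse. Since other groups get mixed results, I need my own evidence that it's working. I'll book regular weighing and monthly human CD45, CD3 and CD33 stains, with closer welfare checks for any mouse reaching 1% T cells.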